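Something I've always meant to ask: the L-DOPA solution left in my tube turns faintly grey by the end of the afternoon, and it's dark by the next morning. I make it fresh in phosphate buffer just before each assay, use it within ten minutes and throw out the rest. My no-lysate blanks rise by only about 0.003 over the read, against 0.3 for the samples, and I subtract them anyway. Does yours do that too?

Yes, that's normal for L-DOPA in phosphate buffer. It oxidises in air and slowly polymerises into melanin, faster with higher pH, light and traces of metal. Making it fresh and using it within ten minutes is the right way to handle it, and your blank is only 1% of the sample signal and subtracted anyway, so there's nothing to change.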